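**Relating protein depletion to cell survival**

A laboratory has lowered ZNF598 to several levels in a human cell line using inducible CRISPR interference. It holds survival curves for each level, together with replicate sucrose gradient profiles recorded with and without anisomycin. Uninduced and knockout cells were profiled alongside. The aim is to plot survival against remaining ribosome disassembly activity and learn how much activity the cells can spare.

The activity axis must be built from features that depend on ZNF598. Halfmers, the shoulders formed by mRNAs with an extra 40S subunit, are unsuitable because anisomycin induces them even in knockouts. Including them overstates residual activity, so cells appear to need more than they do. Tabulate them separately.

Loss of ZNF598 instead limits the fall in polysomes and the rise in both 60S and 80S. Express each as a fraction of total ribosomal absorbance, separate shoulders consistently, and define Δ as the anisomycin value minus the matched unstressed value. Then calculate:

Remaining activity (%) = 100 × (Δdepleted − Δknockout)/(Δuninduced − Δknockout).

Average the measurements whose controls differ by clearly more than replicate noise, and confirm that they agree. Inspect the unstressed profiles too, because reduced ribosome loading can resemble inhibition. Shifted baselines call for harringtonine runoff with puromycin labelling, and the inducer should have no effect in knockouts.

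This proposed score draws on deletion in a single neuroblastoma line. Verify the control responses locally, and do not assume that activity is proportional to protein abundance.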